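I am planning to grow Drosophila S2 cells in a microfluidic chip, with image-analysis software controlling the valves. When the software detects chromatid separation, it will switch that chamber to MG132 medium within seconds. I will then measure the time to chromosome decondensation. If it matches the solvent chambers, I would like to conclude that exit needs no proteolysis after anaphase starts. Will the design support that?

S2 cells exit mitosis even when 20 µM MG132 reaches them at anaphase onset at 25°C, probably because inhibition takes time to build. Fast valves only speed delivery, so matching times would not support my conclusion. Cells entering anaphase 30–60 minutes after dosing do arrest for hours. I should therefore first try marking many metaphase cells, switching them to drug together, and keeping that cohort, although I will lose others to metaphase arrest. I will drop the trigger and plot outcome against lead time, with solvent chambers alongside, to confirm the window on my chip.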